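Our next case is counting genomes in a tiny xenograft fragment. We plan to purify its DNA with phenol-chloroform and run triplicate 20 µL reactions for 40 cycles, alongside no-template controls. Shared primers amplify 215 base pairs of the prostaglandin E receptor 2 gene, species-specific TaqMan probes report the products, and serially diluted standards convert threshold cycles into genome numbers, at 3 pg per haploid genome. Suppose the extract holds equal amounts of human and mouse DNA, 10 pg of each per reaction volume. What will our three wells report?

I'll picture one copy of the target on its way to a well. It survives extraction on a long piece of DNA, waits in the tube, and is either drawn into the pipette or left behind. It cannot be shared between wells. At 3 pg per haploid genome, 10 pg means an average of only 3.3 copies of each species per reaction, with human and mouse copies arriving independently.

That makes the sampling Poisson, with a standard deviation of about 1.8 copies, or 55% of the mean. A well will usually receive one to six copies of each target, and has about a 3.6% chance of receiving none of a given species. Across three wells and two species, the chance of at least one true blank is about 20%. Any sticking to plastic during waits would make this worse.

Once inside, my copy melts, finds primers and begins doubling. It should cross threshold at roughly cycle 37 to 39 if alone, or about two cycles earlier with three companions. Carried-over phenol or a missed early cycle could push it beyond 40. It also shares primers with the other species, so a lone copy facing six rivals may give a flattened curve as the reaction saturates. These effects could add dropouts, but even perfect chemistry cannot remove the sampling scatter.

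I therefore expect three late, discordant wells, usually positive for both species but unlikely to agree on 50:50. Human-to-mouse counts such as 2:5, 4:3 and 5:1 would be ordinary, giving 29%, 57% and 83% human, and occasionally a well will appear to contain only one species. Even pooling all three samples only about 20 copies, leaving a standard deviation of roughly 11 percentage points. For a dependable composition, I would load at least about a nanogram per well or, if material is limiting, use a multicopy target for each species.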